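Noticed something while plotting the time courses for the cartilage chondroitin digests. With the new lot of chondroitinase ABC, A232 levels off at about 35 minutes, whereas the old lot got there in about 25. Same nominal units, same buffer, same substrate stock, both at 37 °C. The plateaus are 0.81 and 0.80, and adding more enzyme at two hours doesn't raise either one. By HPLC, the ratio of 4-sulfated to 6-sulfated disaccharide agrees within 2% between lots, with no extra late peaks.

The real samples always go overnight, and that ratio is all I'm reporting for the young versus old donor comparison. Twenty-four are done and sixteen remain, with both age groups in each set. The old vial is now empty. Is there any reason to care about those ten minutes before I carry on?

No, carry on with the new lot. It seems to have roughly 70% of the old lot's activity, which is unremarkable between lots, and an overnight incubation leaves an enormous margin. The matching plateaus, lack of response to extra enzyme and absence of late peaks show that both digests reach completion. The ratio you report agrees too, and having both age groups in each set protects the comparison.

Keep the protocol unchanged and record which samples got which lot. If the new vial will cover all sixteen, aliquot it to avoid repeated freezing and thawing, and finish the set.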